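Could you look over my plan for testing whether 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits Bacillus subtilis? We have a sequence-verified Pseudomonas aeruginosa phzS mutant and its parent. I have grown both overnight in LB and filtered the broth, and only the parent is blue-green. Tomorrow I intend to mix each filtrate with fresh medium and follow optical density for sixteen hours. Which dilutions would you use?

Growth curves in spent medium reflect everything the producer secreted and consumed. Losing the blue color indicates loss of pyocyanin, but its precursor need not accumulate, and phzS mutant broth can contain next to no 5MPCA. Reports from different labs conflict, so test yours. Mix it 1:1 with methanol and look for m/z 239.0815, within 10 ppm, by positive-mode LC-MS.

Unless that signal is substantial, change producers. Give Escherichia coli K-12 a low- to medium-copy plasmid constitutively expressing phzA-G, phzM and a phzS allele frameshifted at nucleotide 998. Prepare empty-vector, phzA-G-only and intact-pathway strains alongside it.

Shake them overnight in LB at 30 °C. Maintain matched antibiotic selection if your Bacillus tolerates it, or expect a lower yield. Spin for five minutes at 7,000 × g, filter at 0.22 µm and repeat the mass check.

Immediately before dosing, bring all filtrates to 5 mM dithiothreitol to raise activity, having first titrated the reductant alone on Bacillus. Use well-aerated twofold dilutions with matching controls, and expect to need half-strength filtrate or more.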